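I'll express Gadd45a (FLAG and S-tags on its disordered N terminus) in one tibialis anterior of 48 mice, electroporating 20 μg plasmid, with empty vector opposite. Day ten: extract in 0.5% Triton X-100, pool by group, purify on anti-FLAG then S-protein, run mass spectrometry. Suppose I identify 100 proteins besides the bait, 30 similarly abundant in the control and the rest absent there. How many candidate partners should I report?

Your mass spectrometer will report anything that survives both purifications, whether it was held by Gadd45a, the antibody, the S-protein or the beads. In muscle, that background is likely to include abundant contractile and metabolic proteins. The opposite leg has had the same electroporation, extraction and resins, so if Gadd45a had no partners, you would expect much the same list from both pools, apart from the bait. Your 30 shared proteins fit that pattern. Gadd45a could change the background by altering muscle composition, and a few weak identifications could miss the control by chance, but neither is likely to produce 70 exclusive proteins after two different affinity steps while the shared ones stay level.

I also considered whether the tags could leave you purifying a misfolded or obstructed protein that no longer causes atrophy. To do that, they would have to destabilize the folded core or cover an important binding surface. FLAG and S-tag are short peptides, and you have put them on a disordered terminus, where they should be well accommodated. They might weaken a contact made by that terminus, but this would mainly cost you a partner, and nothing here suggests a generally inactive bait. Measuring fibre size in a few transfected muscles would confirm activity, though I wouldn't make the candidate list wait on it.

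Report 70 candidate partners, with the 30 shared proteins listed separately as background. Describe them as proteins that co-purified with tagged Gadd45a from the Triton-soluble fraction and were undetected in the control, in one pooled comparison. Some will be indirect members of complexes, which is compatible with calling them candidates. Rank them by unique peptides and abundance to choose which to follow up by reciprocal pull-down.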